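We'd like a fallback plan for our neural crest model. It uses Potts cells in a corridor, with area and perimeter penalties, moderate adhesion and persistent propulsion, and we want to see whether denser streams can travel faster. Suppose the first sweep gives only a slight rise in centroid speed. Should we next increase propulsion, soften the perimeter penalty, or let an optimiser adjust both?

All three options let the driving force grow relative to whatever holds the objects together. Tuning towards a target in that way can carry a model into unphysical behaviour, because the fit improves just as much from a loophole as from a mechanism.

In your corridor, size penalties and contact energies are all that keep a cell's pixels together, and they offer no guarantee. With more push or a softer border, cells may shred and thread through those in front. You could get the steep curve you want and mistake it for collective migration. Even the slight rise would be uncertain: in persistent Potts models, requiring connectivity can change acceleration with density into slowing, probably by ending such interpenetration. It remains to be measured in your geometry.

So the next experiment should be the same sweep with a connectivity constraint and no other edits. For both versions, view individually coloured cells and plot the share that are fragmented at each density. See whether persistence time rises along with speed. Make sure that a single constrained cell still migrates plausibly, recalibrating if required, before exploring propulsion and adhesion.

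If the rise and the fragments vanish together, don't try to tune the rise back by dropping the constraint. Keep the cells connected, and let your microscopy of protrusions and contacts suggest what the model lacks.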